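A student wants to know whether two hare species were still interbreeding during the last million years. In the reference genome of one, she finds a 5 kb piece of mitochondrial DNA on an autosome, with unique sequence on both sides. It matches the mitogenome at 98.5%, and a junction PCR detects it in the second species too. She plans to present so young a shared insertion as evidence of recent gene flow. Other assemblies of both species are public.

**What would a quick conclusion get wrong?** It could mistake shared ancestry for gene flow. Assembly can apparently overwrite an old insertion with mitochondrial reads, making it look about five times too young.

**Don't the flanks and PCR exclude that?** No. They establish location and presence, leaving the interior untested.

**What should she do first?** She should find the locus by its flanks in independent assemblies and compare each copy's identity to the same mitogenome. If hers is several points higher, she must rebuild it from flank-anchored raw long reads before dating it.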